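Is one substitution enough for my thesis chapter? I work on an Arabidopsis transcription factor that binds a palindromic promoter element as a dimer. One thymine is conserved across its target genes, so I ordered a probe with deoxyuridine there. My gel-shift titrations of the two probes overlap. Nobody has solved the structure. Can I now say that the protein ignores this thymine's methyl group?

So far you can say that the substitution barely changes affinity, which leaves contact an open question. Without the methyl, a protein may distort the DNA and win back the energy it lost. Your curves could therefore overlap even if the methyl normally matters. Here is how to find out.

1. Get four duplexes of about 60 base pairs, with T:A, U:A, C:G or 5-methyl-C:G at your position. Leave the second half-site untouched as a control. The cytosine pair is the crucial addition, because it tests the same methyl on another base.

2. Determine every Kd in replicate. If weak complexes fall apart during electrophoresis, compete unlabeled duplexes against your labeled reference.

3. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and compare each with your replicate error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio is worth about 1 kcal/mol.

4. Label one end of one strand of the T, U and methyl-C duplexes. Digest each with DNase I, both alone and with saturating protein.

5. Read the protein-free lanes first, since a substitution can change cutting by itself. Then confirm protection of the untouched half-site and look for differences that emerge only on binding. Identical gel-shift mobility cannot rule these out.

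If methylating cytosine restores binding and gives a normal footprint, recognition is supported despite your uracil result. If the bound uracil pattern is abnormal, its Kd cannot isolate the methyl's usual contribution. If neither pair differs, binding stays specific and the footprints agree, an important contact is unlikely. If both cytosine probes lose specific binding, that test is inconclusive, because the swap changes other groups too.

Word the chapter cautiously. Compensation is inferred from very limited evidence, DNase I misses some rearrangements, and a methyl can help through DNA shape without touching the protein.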